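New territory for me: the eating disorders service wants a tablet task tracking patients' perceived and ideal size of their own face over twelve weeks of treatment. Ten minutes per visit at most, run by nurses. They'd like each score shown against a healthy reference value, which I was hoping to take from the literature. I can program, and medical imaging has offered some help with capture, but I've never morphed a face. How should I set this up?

I'd build a slider that reshapes one baseline photograph of each patient, and leave out the literature reference. Published values for a healthy-looking face reflect observers' judgements of particular stimuli, so they aren't clinical norms and won't transfer to your scale. Some are low enough to endorse an underweight goal.

- Ask medical imaging for a frontal photograph with a neutral expression, hair back, diffuse light and a fixed distance of about 1.5 to 2 metres. Close tablet photos distort face shape, and 3D adds work you don't need.
- Use WebMorph or Psychomorph to landmark and average lower and higher BMI groups, ideally twenty or more faces each, matched for sex, age and ethnicity. Finding consented faces with measured BMI is the slow part, so approach a face lab early.
- Apply the shape difference to the patient's photo. If the averages are eight BMI units apart, 12.5% is nominally one unit. Pre-render roughly BMI 13 to 30 in quarter-unit steps, adapting this to your patients and checking the extremes, where extrapolation is unreliable.
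- Run separate blocks for how they look now and how they'd like to look, with a practice and six trials each. Randomise start and slider direction, and hide all numbers. That should take about five minutes.
- Give nurses one tablet with ID entry, automatic saving and a stop button.

Report perceived minus measured BMI, and ideal minus perceived, against each patient's baseline. Plot the raw settings too, because weight restoration alone shifts the first score. Keeping one photograph makes visits comparable, while a second at week twelve lets you check the transform against real change.

If the service needs a reference, run about forty matched controls through the identical task and show their range to clinicians only. Retest them to estimate ordinary fluctuation.

Seeing their face enlarged may distress patients, so settle ethics approval and stopping rules first, then pilot with a few. Keep scores out of treatment decisions until the task is validated.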